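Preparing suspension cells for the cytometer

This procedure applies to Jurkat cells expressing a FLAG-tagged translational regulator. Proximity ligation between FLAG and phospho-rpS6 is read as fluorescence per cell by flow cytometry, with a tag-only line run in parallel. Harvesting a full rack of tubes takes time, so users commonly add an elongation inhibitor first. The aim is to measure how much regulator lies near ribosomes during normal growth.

1. Limit pretreatment to 100 µg/ml cycloheximide for 15 minutes at 37 °C, then fix. Stalled ribosomes can lose their regulators, and either emetine or 200 µg/ml cycloheximide for an hour can lower the signal.
2. Stagger drug additions, so that the last tube is exposed no longer than the first.
3. Include a vehicle tube, because fixation alone may suffice.
4. Calculate retention from mean fluorescence as (drug − tag-only)/(vehicle − tag-only). The subtraction keeps background from disguising a loss.
5. Blot unfixed aliquots for phospho-eIF2α and total eIF2α to detect initiation arrest. Include FLAG and both phosphorylated and total rpS6, since target levels affect brightness.
6. Approve the pretreatment only if retention is close to one and eIF2α phosphorylation matches vehicle. Otherwise, reduce or drop it, because it may be altering the state being measured.
7. Reserve puromycin and the hour-long, high-dose treatment for disruption controls. Both should dim a signal that depends on translation.
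8. Revalidate for each new regulator, because these starting conditions derive from a single protein.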